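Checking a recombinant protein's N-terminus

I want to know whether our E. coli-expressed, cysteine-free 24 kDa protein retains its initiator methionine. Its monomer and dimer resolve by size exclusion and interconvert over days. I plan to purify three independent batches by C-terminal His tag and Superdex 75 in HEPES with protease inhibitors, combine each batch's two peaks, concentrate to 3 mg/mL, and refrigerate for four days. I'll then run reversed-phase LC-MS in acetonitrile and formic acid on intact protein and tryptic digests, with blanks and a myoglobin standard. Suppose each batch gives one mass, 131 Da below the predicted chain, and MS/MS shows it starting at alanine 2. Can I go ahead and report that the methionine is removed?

Let's ask how we could see a chain starting at alanine 2 if the cells had actually left the methionine on.

One route is trimming during purification or the four days in the refrigerator, which neither blanks nor myoglobin would reveal. But a contaminating peptidase would have to remove exactly one residue, essentially completely, in three purified batches kept cold after treatment with inhibitors. We would more likely see partial conversion or ragged ends. Meanwhile, alanine in position 2 makes an excellent substrate for E. coli methionine aminopeptidase, so removal in the cell is the expected outcome.

Could purification have discarded a form that retains methionine? The tag is at the C-terminus, so capture should be indifferent to it, and we keep both size exclusion peaks. Pooling and storage will shift the monomer and dimer proportions, but that doesn't alter the sequence. With no cysteines there are no disulfide-linked dimers, and acid with acetonitrile should separate the noncovalent ones. Pooling would matter if we were comparing the two species, but we are asking about the chain they share.

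Could the measurement fool us? A loss of 131 Da matches a methionine residue and is easily resolved at 24 kDa. Intact mass alone wouldn't locate the loss, but MS/MS does. Conversely, the digest could miss a methionine-bearing peptide, but the intact protein should ionize similarly with or without that residue. Retained methionine, whether plain, oxidized or formylated, would give a distinct heavier mass. Trypsin doesn't normally cut between methionine and alanine, and the intact sample never meets it anyway.

Given those results, I would go ahead as planned and report that the initiator methionine is removed, with the purified protein beginning at alanine 2 and no retained form detected. I'm very confident in that reading, and the remaining risk is a minor population below the detection limit, which that wording already allows for.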